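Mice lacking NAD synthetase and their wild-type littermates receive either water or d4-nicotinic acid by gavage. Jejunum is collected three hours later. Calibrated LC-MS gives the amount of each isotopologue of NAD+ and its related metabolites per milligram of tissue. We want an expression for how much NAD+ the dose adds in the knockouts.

Most people would first sum the labeled NAD+. To see what that misses, follow the atoms.

The Preiss–Handler pathway retains the ring, adding a net labeled amount R, mainly M+3 after redox cycling. It requires synthetase.

Alternatively, the dose becomes nicotinic acid riboside (NAR), whose base BST1 can exchange:

d4-NAR + endogenous nicotinamide → unlabeled nicotinamide riboside (NR) + d4-nicotinic acid

NR becomes NAD+ without synthetase, adding an unlabeled amount E.

Correct for natural abundance and define Δ = mean(dosed) − mean(water) within each genotype. If nicotinamide stays unlabeled and other turnover is unchanged:

Δlabeled = R

ΔM+0 = E

Δtotal = R + E

In knockouts, R approaches zero, so summing label returns almost nothing however large E is. The expression we need is therefore **Δtotal, summed over M+0 through M+4**, with its confidence interval.

The derivation also predicts that exchange gives Δtotal ≈ ΔM+0, alongside increased labeled NAR and unlabeled NR. Check both intermediates, since slower NAD+ consumption could also raise M+0. BST1's role in living animals remains unproven, and testing it requires deleting that enzyme too.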